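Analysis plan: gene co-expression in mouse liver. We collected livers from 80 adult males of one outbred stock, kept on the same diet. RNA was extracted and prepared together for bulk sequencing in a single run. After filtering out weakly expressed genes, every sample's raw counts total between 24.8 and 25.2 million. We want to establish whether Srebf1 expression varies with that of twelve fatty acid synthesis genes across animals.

We will use ordinary TMM normalization and correlate the log expression values.

Scaling can mislead when library sizes differ appreciably and some genes' counts fail to follow them proportionally. A gene with slope b against the log scaling factor retains slope b−1, and these leftover trends can inflate or conceal correlations. Preparing samples together does not prevent this, so such data need a test of each gene against library size, with gene-wise correction if dependence appears.

Here, however, the largest and smallest libraries differ by less than 2%. The leftover effect is the slope multiplied by the spread in log size, and that spread is almost zero. Even a gene whose count ignored depth entirely would shift by under 2% for this reason. We therefore plan no further library-size correction.

We will calculate Spearman correlations between Srebf1 and each of the twelve genes, with bootstrap confidence intervals and Benjamini–Hochberg adjusted p-values. We will inspect scatter plots for outlying animals and consider differences in cell composition before interpreting any association as shared regulation.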